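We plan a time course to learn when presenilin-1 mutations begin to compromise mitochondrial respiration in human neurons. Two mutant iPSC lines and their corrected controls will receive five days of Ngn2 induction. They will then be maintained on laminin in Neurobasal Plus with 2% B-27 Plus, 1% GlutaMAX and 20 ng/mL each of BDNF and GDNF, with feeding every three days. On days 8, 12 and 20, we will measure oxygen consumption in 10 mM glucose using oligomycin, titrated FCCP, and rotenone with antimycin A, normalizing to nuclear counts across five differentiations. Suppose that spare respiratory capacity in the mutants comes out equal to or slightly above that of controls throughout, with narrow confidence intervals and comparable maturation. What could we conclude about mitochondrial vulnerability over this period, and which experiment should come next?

Would I believe the measurement? Yes. Corrected controls address genetic background, titration addresses inadequate uncoupling, and nuclear counts address cell number. Comparable maturation and narrow intervals across five differentiations leave little room for a substantial hidden deficit in spare capacity.

Are the neurons simply too young? Possibly, and that makes a longer time course tempting. But it assumes that the cultures would allow a defect to emerge, which nothing here has tested.

What might prevent one from emerging? I could suspect glucose, since glycolysis can cover an ATP shortfall, but FCCP tests respiratory capacity largely independently of ATP demand. BDNF and GDNF might be protective, although less directly than the supplement. B-27 formulations supply antioxidants, classically vitamin E, glutathione, catalase and superoxide dismutase, and these cultures receive fresh supplement every three days. If mutant presenilin-1 impairs respiration through accumulating oxidative damage, the medium could be suppressing the process being timed, although results on such masking differ between labs. A brief transfer into assay medium would not undo that history, and longer culture might only prolong the protection.

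What can I conclude, then? Spare capacity is preserved through day 20 in this medium. I cannot conclude that the mitochondria are free of vulnerability or that onset comes later, and a slight excess does not establish compensation.

Which experiment would I run next? I would split each differentiation after induction into antioxidant-free B-27 with or without the antioxidants added back, keeping everything else constant, and repeat days 8, 12 and 20. Add-back matters because B-27 Plus may differ in other ways. The test is whether withdrawal lowers spare capacity more in mutants than in their corrected controls. My one precaution would be to track cell death, since losing vulnerable neurons could leave normal-looking survivors.

What do I expect? I lean toward a mutant deficit appearing on withdrawal, though only modestly. I am much surer that the present result cannot date the onset of vulnerability.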